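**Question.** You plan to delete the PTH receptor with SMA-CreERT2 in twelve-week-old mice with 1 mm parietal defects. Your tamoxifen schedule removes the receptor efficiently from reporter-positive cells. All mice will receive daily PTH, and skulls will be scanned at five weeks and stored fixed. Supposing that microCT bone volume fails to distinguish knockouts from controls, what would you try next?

**Model answer.** Poor excision is the obvious worry, but this schedule removes the receptor efficiently from the labelled cells.

The weakness is that a local intervention is being judged over a wide region. Neighbouring areas that stay put, or move the other way, flatten the reading. In fly follicle cells, myosin phosphatase pulses at one patch by drawing on its surroundings, so the mean over the cell's base seems constant.

Here the patch is bone built by recombined cells, and the scan adds untargeted new bone and the original skull. A substantial local loss could therefore be reported as no requirement for the receptor.

Some 60% of new bone in this model lies along the dura, where SMA-CreERT2 labels few cells. I would decalcify the stored skulls, cut sagittally through each defect's centre, and stain with haematoxylin and eosin. Using the cement line and collagen alignment to recognise new bone, I would trace it separately at the outer surface, leading edge and dural surface. The primary genotype comparison belongs at the first two sites, where the driver recombines, with dural bone as an internal comparison.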